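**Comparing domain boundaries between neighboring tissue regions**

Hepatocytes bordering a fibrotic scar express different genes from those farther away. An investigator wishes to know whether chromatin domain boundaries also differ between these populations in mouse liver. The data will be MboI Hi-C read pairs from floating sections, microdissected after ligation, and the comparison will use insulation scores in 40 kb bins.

The customary choice is a 50–100 µm section, gently permeabilized to keep it whole. MboI digests such tissue poorly, however, leaving few informative contacts. Insulation scores then become noisy, and uneven digestion may be mistaken for a boundary change.

Reliable boundary calls therefore begin with sections of 8–10 µm. Fixing blocks in 1% paraformaldehyde for 4 h at 17°C makes these strong enough for thorough permeabilization, including 1 h in 1.2% SDS at 65°C, before Triton X-100 treatment and overnight digestion.

The thickness limit is supported only by liver gels under one set of conditions, so scarred tissue needs its own thickness series. MboI should produce a shorter smear, and ligation should restore a sharp band of large DNA. Micrococcal nuclease is no substitute, since it digests sections in which MboI fails.

A 40 kb map requires roughly 1,500 diploid equivalents, calculated as DNA mass divided by 6 pg. Because thin sections contain partial nuclei, this means about 3,000 nuclear profiles from each region.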